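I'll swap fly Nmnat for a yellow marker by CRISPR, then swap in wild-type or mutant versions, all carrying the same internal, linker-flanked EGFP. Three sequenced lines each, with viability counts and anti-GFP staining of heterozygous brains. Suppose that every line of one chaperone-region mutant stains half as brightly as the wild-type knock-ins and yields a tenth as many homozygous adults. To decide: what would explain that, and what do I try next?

Let's first ask whether the internal EGFP could be doing the damage. It might impair folding, but our wild-type knock-ins carry the same tag at the same locus and yield ten times as many homozygotes. The tag alone cannot explain that gap, although it could sensitise the protein to the mutation. A stray lethal is similarly unconvincing, since it would have to follow all three mutant lines and spare the controls made by the same route.

Next we consider what half the staining means. In heterozygotes, anti-GFP sees only the engineered copy, while the normal copy supports the tissue. We are therefore probably seeing less mutant protein, plausibly through reduced stability. Is that enough to kill? A mutant homozygote would have roughly the protein supply of a null heterozygote, and one normal Nmnat copy supports viability. Unless the tag has used up that margin, the remaining protein probably also works less well.

Our reading is that the mutation itself causes a partial loss of function, lowering both Nmnat abundance and survival. Its location alone doesn't tell us which activity matters. Next we put the tagged wild-type allele over the null and compare it with mutant homozygotes, confirming similar protein levels by western blot. If those control flies survive well, reduced quantity is insufficient, and we assay NAD synthesis and chaperone activity at equal protein input to identify the defect. Rescue with a wild-type genomic copy would confirm the assignment to Nmnat.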